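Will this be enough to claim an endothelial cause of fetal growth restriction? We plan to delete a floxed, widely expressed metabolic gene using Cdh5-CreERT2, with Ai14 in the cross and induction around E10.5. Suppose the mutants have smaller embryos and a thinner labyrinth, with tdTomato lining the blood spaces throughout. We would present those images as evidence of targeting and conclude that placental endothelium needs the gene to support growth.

Best answer: No, because you may also be deleting the gene in trophoblast, which could itself impair placental growth. With an E10.5 pulse, this driver labels sinusoidal giant cells, MCT1-positive syncytiotrophoblast layer I and invasive trophoblast at E12.5. Red linings then surround maternal as well as fetal blood and cannot demonstrate endothelial specificity.

First, establish the pattern at your collection stage. Co-stain tdTomato with MCT1 (1:200) and Endomucin (goat, 1:200) in pulsed Cre-positive and Cre-negative placentas. Cre-dependent signal in MCT1-positive, Endomucin-negative cells identifies labeled trophoblast. A clean MCT4-positive layer proves little, since that layer is spared. Use Endomucin to define vessels for any measurements.

Second, and most important for your claim, test deletion of your own gene in trophoblast as well as endothelium. Ai14 recombination doesn't prove that another floxed allele has recombined. You could use a validated antibody or a probe for the floxed exon alongside the cell markers.

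If trophoblast retains the gene and endothelium loses it, argue for an endothelial role. If both lose it, report a phenotype of deletion in both.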